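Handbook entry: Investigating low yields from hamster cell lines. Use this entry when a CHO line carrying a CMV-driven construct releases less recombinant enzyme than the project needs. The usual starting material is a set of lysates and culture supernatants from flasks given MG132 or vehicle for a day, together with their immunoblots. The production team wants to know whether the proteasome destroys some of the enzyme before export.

1. Quantify the enzyme's transcript for each treatment. Despite the constitutive promoter, prolonged, concentrated MG132 can deplete it, cutting enzyme severalfold in lysate and supernatant alike.
2. Use DNase and controls lacking reverse transcriptase, because construct DNA amplifies too. Calculate 2^(−ΔΔCt) against vehicle with stable reference genes.
3. If transcript and enzyme both decline, run a short chase, because reduced synthesis can conceal blocked degradation.
4. Try 1–10 µM for 2–8 hours, seeking polyubiquitin buildup with viability and transcript intact. The reversal is thinly documented, so establish the direction in each line.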